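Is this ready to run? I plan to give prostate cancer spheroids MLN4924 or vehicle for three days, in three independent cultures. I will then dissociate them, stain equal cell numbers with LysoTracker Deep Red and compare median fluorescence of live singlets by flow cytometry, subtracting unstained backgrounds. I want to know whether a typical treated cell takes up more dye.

Best answer. Your treatment changes the size of the thing sampled, so I first asked whether size gets into the score. A trait that does can make a group look special, much as disease genes seem unusually connected partly because of the biological functions they belong to.

With intact spheroids, this happens. Total Deep Red reflects the amount of living outer tissue and falls with dose alongside ATP, even if arrested cells brighten slightly.

That effect requires adding up signal across different numbers of cells. Your cytometer measures live cells one at a time, and a median doesn't rise because more cells were available. It measures dye per cell, which is exactly what you asked about. Run the plan as written, and compare treated with vehicle medians across your three cultures.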